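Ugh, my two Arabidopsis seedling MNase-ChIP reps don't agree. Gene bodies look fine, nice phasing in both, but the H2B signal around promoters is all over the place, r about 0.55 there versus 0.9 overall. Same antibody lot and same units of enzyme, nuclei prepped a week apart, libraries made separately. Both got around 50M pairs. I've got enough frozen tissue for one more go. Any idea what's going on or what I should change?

Most likely the two preps were digested to different extents. The same units act differently when nuclei yield varies, and promoter nucleosomes are especially MNase-sensitive, while gene bodies barely notice.

Before thawing anything, check these in order:

1. Compare insert sizes and any saved ladders. Shorter fragments and weaker promoter signal in one rep point to heavier digestion. Reanalyzing both at 140 to 170 bp may partly rescue them.
2. Look for library bias. Promoters are AT-rich, so different PCR or bead cleanups can skew them. Compare duplicates and coverage against GC content, and remake libraries from leftover ChIP DNA if those differ.
3. Rule out counting noise, since low signal depresses r. Split one rep randomly in half. If the halves also correlate poorly at promoters, use wider windows.

For the last go, grind the tissue and pilot a small portion first. Process the rest side by side, ideally as two biological replicates, equalizing nuclei by DNA content. Digest aliquots at four doses in twofold steps, stop with EGTA, and hold them while you check ladders. ChIP a matched light and standard pair, around 40% and 75% mononucleosomes. Keep inputs, and make all libraries together with minimal PCR.

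If tissue is too tight, do one prep at both doses to see which promoters are simply digestion-sensitive.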